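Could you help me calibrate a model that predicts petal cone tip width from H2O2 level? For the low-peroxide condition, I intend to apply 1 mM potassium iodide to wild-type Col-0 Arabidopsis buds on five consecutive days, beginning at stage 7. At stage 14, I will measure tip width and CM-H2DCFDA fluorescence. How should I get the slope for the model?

A quick fit would credit all the widening to H2O2 loss, yet repeated iodide also raises superoxide staining in Arabidopsis petals. That rests on one dye's unquantified images, and labs disagree on direction: staining drops in pathogen-exposed or ROS-overproducing mutant roots.

Check yours by staining separate mock and treated petals with dihydroethidium for superoxide and CM-H2DCFDA for H2O2. Expect more superoxide signal, and verify it with nitroblue tetrazolium. Then enter the widening in your model as an iodide effect with both oxidant readings, rather than as an H2O2 slope.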